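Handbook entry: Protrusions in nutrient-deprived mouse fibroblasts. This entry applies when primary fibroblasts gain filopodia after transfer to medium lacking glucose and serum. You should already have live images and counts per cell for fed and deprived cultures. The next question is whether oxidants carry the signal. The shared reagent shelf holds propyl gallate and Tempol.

Most people would add either antioxidant and look for fewer filopodia. However, 20 µM propyl gallate increases them in starved U2OS cells, probably by converting extracellular superoxide into the signal, H₂O₂. Tempol could do likewise. The evidence is narrow, so check your fibroblasts directly.

1. Label with LifeAct and omit antioxidant antifades, because fascin overexpression and antifades can distort counts.
2. Titrate H₂O₂ in fed cultures, seeking a nontoxic dose that induces filopodia. The U2OS dose, 0.2 mM for two hours, may not transfer.
3. Confirm that catalase, starting at 60 µg/mL, blocks that effect. Otherwise a negative result means little.
4. Deprive cells with and without catalase. This is the decisive comparison, because it removes extracellular H₂O₂. Include glucose add-back to separate glucose loss from serum loss.
5. If using propyl gallate, test fed, deprived, and catalase-treated deprived cultures with matched ethanol. An increase that catalase cancels implicates peroxide.
6. Record number and length separately, since either can change alone.

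Suppression by catalase plus induction by peroxide supports H₂O₂ mediation. No suppression leaves intracellular oxidants possible.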